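A microbiologist might reasonably suppose that washed bacteria have left their broth behind. However, a mutant unable to make a trace cofactor can multiply normally inside host cells for hours, probably on a supply acquired before washing. Growing it beforehand with little cofactor exposes the defect.

Similarly, mammalian cells cultured in abundant glucose can show almost no disulfide-linked p53 protein after peroxide exposure, probably because glucose supports the removal of those bonds. Changing to buffer for the exposure does not help, whereas growing and treating them in low glucose does.

In both cases a last-minute change of liquid fails to undo a state built up during growth.

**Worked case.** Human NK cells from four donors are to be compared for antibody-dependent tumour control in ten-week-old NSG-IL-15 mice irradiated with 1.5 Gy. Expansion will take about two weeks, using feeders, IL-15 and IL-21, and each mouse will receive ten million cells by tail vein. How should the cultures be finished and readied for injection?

The cytokines are the counterpart of the broth and glucose, and rinsing them away at harvest leaves the cells activated. Here the consequence falls on the recipient. Mice can lose weight within 24–48 hours, probably because of that activation, and severe reactions to some donors could remove whole groups from the comparison.

The correction must again be made during culture, but withdrawal can be complete, because the host's IL-15 will sustain the cells afterwards. Two to four days before transfer, wash and reseed at about a million cells per mL in RPMI with 10% serum, omitting cytokines from then on. This can prevent the weight loss and associated IFN-γ release, with no apparent sacrifice of engraftment or antibody-dependent killing. Reliability is unsettled across donors and in NSG-IL-15 mice, which make less IL-15 than the NOG-IL-15 strain, so pilot all four donors, confirming that CD69 falls, daily weights hold and the cells persist.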